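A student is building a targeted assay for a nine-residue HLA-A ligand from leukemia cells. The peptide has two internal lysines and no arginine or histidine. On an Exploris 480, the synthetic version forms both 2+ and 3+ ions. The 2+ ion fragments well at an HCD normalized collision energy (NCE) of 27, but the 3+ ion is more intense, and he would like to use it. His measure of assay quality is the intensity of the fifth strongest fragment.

**1. Where should he expect the 3+ ion to work best?**

The mid-teens are a reasonable guess, about half the default of 30 and some ten units under the 2+ setting. His Arg, Lys and His total is two, as the N-terminal amine is not counted. Only the 3+ ion exceeds it, and its extra proton probably allows cleavage at very low energy.

**2. Shouldn't scoring the fifth fragment keep the answer around 22?**

No. Easy cleavage can occur at several bonds, so five specific fragments may be abundant while much precursor remains. Raising the energy to consume that precursor can destroy the long ions he needs.

**3. How does he find the actual value?**

He measures it, because the ten-unit difference is only thinly supported. He infuses the standard and acquires five scans at every even NCE from 4 to 42, in random order. After averaging, he removes precursor-derived ions and fragments shorter than three residues. He selects the energy giving the greatest absolute fifth-ranked intensity and confirms lower values on both sides.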